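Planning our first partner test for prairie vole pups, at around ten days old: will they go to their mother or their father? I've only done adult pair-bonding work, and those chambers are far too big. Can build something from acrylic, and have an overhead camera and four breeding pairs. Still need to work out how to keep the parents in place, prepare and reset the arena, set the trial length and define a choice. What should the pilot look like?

I'd start with a single acrylic lane, about 30 cm long and 10 cm wide with 20 cm walls, and a ventilated, lidded parent compartment at each end. Keep both parents awake behind fine mesh. This passes odour and sound while preventing retrieval and nipple attachment, which matters because prairie vole pups cling tenaciously.

Keep the floor near 30°C and the light dim. Cover it with a thin, evenly mixed layer of bedding, starting with 30 cc from the family's cage per 100 cc of clean. Mouse pups can freeze on a clean, unfamiliar floor even with their mother present. Voles may not need this, so try a few on clean bedding too. Between pups, remove the bedding, wipe with 70% ethanol, let it dry and lay a new portion. Balance the mother's side within each litter, cleaning the compartments when you swap.

Give the parents ten minutes to settle while the pups wait together somewhere warm for about 15 minutes. Place each pup centrally, facing a side wall, and record for five minutes. Use time within 5 cm of each mesh as your main measure, and define first choice as three continuous seconds in a zone. Report non-choosers separately, and note the parents' activity and whether the pup's eyes are open.

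Use the first litter to check that most pups reach a parent. If they sit still, check warmth and bedding first. If they move but don't arrive, shorten the lane to 20 cm and allow ten minutes. Four families will establish feasibility, but you'll need more to claim a preference, as littermates share the same parents.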